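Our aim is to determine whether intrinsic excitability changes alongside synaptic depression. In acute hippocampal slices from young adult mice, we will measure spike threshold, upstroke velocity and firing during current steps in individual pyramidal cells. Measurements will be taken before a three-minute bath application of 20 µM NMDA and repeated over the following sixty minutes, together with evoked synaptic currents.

Excitability can be interpreted only in neurons that recover from induction. A simple return to ACSF leaves some permanently depolarized, probably through continued action of uncleared NMDA, and analyzing the remainder may misrepresent the population.

All induced cells will therefore receive an immediate five-minute chase with the NMDA receptor antagonist APV at 100 µM, delivered through its own primed line and timed to arrive as agonist delivery stops. ACSF will follow. The base solution will contain 1.3 mM magnesium and 1 mM ascorbate. Synaptic depression remains inducible under these conditions.

The first analysis will verify that resting potential returns close to baseline and remains there. Because the size of the protective effect is unknown, cells that fail this check will be counted by condition.

The main contrast will be the mean change after NMDA plus APV minus the mean change after APV alone, at matching times. A before-and-after test would be insufficient, since an hour of recording can itself raise threshold and slow the upstroke. Evoked currents will confirm that depression occurred.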